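Dear student,

How can a blank injection produce a peptide peak? In reversed-phase chromatography, some acidic peptide from the previous run can remain in the system and come out late. Standards then read low. Adding the basic protein protamine reduces the loss, possibly by pairing with the peptide.

And why should a DNA-binding factor turn up on beads whose DNA lacks its proper site? Weak, indiscriminate contacts hold some there, so that it risks being rejected as background. Each experiment relies on a solid to let go of something that it partly keeps.

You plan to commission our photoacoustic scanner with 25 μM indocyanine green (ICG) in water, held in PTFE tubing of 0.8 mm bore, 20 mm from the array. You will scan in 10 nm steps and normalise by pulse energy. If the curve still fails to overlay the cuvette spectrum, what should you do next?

You too are counting on an extensive surface to keep nothing. For column or beads, read tube wall, and for peptide or factor, read ICG. This dye adsorbs to PTFE and apparently aggregates. Expect a ring, more nearly level bands, and a peak near 800 rather than 780 nm. Energy correction cannot undo that, and you might end up retuning a good laser.

First scan copper and nickel sulfate, matched to the dye's peak absorbance, alongside dye and water in identical tubes. A ring confined to ICG points to the wall. Calibrate on copper, and if nickel matches its cuvette spectrum, leave the wavelengths alone.

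Then try other tubing or a serum-like medium, though both need testing. An additive is less straightforward here than in chromatography, because albumin itself moves ICG's peak to about 800 nm. Insist on a filled cross-section and agreement with that same solution's cuvette spectrum.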